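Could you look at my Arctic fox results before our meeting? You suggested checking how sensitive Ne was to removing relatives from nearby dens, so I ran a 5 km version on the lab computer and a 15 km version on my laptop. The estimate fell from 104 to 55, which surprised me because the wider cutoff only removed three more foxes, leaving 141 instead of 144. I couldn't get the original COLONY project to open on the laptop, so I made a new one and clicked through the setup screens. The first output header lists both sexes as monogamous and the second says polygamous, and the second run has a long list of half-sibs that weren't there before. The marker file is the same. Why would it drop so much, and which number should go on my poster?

The drop almost certainly comes from the switch from monogamy to polygamy in the new project. Under monogamy, COLONY cannot assign half-sibs. Allowing polygamy produced that long list of them, and more sibling pairs means a smaller Ne. Removing three more relatives should have a small effect, and would usually push Ne up.

Don't put either number on the poster until you've done the following:

1. Compare the two input files for other differences, especially the sibship prior, error rates, inbreeding, analysis method and run length. Check the COLONY versions too.

2. Run the 15 km set under monogamy and the 5 km set under polygamy, with everything else matched. I'd expect roughly 104 and 55 respectively, which would confirm that the cutoff hardly matters. If you only have time for one before we meet, do the monogamy run, as it's faster.

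3. Check whether the half-sibs are believable by repeating the polygamous run with three seeds. Real ones should recur with high probability and make sense by den and year. Weak pairs that change between runs suggest the markers are mistaking cousins or unrelated foxes for half-sibs.

4. Choose the mating system from that evidence and the biology. Arctic foxes usually breed in pairs, but extra-pair paternity occurs, and in COLONY even changing mates between years counts as polygamy. I'd use polygamy if the samples span several seasons or the half-sibs hold up, and monogamy for a single season with weakly supported half-sibs.

5. Run that model with no relatives removed. Sibship Ne depends on sibling frequency, so pruning tends to inflate it. Unless a few dens were heavily oversampled, this is the number for the poster, with its confidence interval and mating assumption, and the two cutoffs as sensitivity checks.

If printing can't wait, show both numbers as preliminary, labelled by mating system and cutoff, without attributing the difference to distance. For future comparisons, copy the original input file and change only the genotypes, sample count and output name.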